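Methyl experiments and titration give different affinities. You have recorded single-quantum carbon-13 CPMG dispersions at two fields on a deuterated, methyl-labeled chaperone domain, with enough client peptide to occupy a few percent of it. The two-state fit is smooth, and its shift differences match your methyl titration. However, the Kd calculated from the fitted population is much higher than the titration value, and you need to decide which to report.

Check whether binding-site methyl peaks stay weak near saturation. Exchange among bound conformations can raise the bound R2, and an equal-R2 fit compensates by shrinking the bound population. Kd can rise tenfold with the shifts still correct, though the evidence comes from one domain.

Report the titration Kd, measured under matching conditions. Fix pB = [S − √(S² − 4PL)]/(2P), where P and L are total site and peptide concentrations and S = P + L + Kd. Refit both fields with the Bloch-McConnell equations, floating free and bound R2 separately. Large bound values should coincide with the weak peaks.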